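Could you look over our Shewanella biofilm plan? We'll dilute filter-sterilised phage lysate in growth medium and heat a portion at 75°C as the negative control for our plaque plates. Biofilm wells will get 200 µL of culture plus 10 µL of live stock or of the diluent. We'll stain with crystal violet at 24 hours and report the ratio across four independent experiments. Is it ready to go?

Many would ask about bacteria carried over in the lysate, but your filtration deals with them.

What caught my eye was the killed control. A baseline made from inactivated material may still act on the cells, shifting every result calculated from it. Heated phage stock can increase Shewanella biofilm, so dividing by it can mask stimulation and overstate removal. That effect is unexplained and varies between labs, which is why such a baseline needs checking wherever it's used.

For it to bias your ratio, though, heated stock would have to enter the reference wells. Yours goes only onto plaque plates. The reference wells get an equal volume of diluent, which is plain medium with no lysate in it.

Go ahead as planned. Subtract blanks, divide the live-stock mean by the diluent mean within each experiment, and report that as the effect of the whole preparation.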